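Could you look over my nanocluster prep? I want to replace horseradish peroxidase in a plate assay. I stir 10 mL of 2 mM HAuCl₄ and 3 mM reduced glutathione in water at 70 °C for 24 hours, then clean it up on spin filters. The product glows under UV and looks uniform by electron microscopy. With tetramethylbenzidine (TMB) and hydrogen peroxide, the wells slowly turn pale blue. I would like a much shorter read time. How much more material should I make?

Your mixture contains no base, so the clusters are growing near pH 2. Growing them near pH 10 should give roughly 30 times the activity with little change in size or ligand content, so try that before scaling up.

Add 140 µL of 1 M NaOH after the glutathione, confirm a pH of about 10, and then heat and purify as before. Keep the TMB wells near pH 3, since neutral conditions slow the reaction. The evidence is limited, so compare blank-corrected initial slopes at 652 nm against an unadjusted batch at equal gold concentration.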